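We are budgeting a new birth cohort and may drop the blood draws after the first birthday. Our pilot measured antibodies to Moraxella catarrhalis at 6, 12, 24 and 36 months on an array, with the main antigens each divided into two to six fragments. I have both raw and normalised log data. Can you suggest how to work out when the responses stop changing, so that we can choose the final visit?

Most people would take each antigen's highest fragment signal and look for where that curve levels off. This could end your sampling too soon. One region may peak early, or exceed the assay's range, while antibodies to other regions are still increasing. Since that region always leads, a test for switching between fragments would miss the problem.

Before cutting visits, measure whether each antigen's fragments track one another. Obtain Pearson correlations across ages for all pairs within each child, and average over children and pairs. Pay particular attention to strong antigens that do no better than near-background proteins. Plot their fragments and check the raw values against the detection ceiling. How often masking occurs is uncertain, so your pilot must settle whether it applies.

Where a constant bright fragment conceals movement, rebuild the curve by averaging every fragment's log value, that one included, at all four ages. With two fragments, only half of the weaker one's rise will appear, so read the separate curves too. Keep the later draws if responses you care about are still changing after twelve months.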